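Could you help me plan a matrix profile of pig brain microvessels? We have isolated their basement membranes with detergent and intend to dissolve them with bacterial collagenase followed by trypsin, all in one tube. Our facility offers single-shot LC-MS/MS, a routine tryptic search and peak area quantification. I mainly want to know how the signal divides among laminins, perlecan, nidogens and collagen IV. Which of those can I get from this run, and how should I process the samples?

Everything stays in one tube, which means that whatever collagenase releases will reach the trypsin. You should therefore plan to measure all four groups, including collagen IV.

It is easy to write that protein off because its cleaved helix largely escapes a tryptic search. Yet its globular NC1 domains withstand collagenase, and their peptides are the likely, though unproven, reason it still gives a strong signal. In retinal vessels, expect around an eighth to a fifth of matrix area. The evidence is narrow and that range may not transfer to pig brain, so try one preparation first.

1. Start with the recipe used for the retinal membranes of two eyes, which is 150 µL PBS plus 50 µL collagenase at 1,000 U/mL, held at 37°C for 24 hours.
2. Without removing any supernatant, reduce and alkylate the sample, then give it trypsin overnight.
3. Spin it and examine it under a microscope to verify complete dissolution. Anything left solid will be missing from your profile.
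4. Desalt all of it and submit three 2 µg injections for the facility's usual search.
5. Remove cellular proteins from the results. Divide each matrix protein's area by the summed matrix area and multiply by 100, then tabulate individual chains and family sums.
6. Look for collagen IV among the stronger components, with about twice as much α1 signal as α2. Let your replicates determine how much departure is acceptable. Inspect the laminin chains for rough balance too, allowing for different isoforms in brain.
7. If collagen IV is faint, revisit dissolution and inspect the NC1 peptide peaks before accepting the number.

Do not be alarmed by sparse collagen sequence coverage, and do not infer unusual trimers from an undetected minor chain. Without absolute standards, your percentages will describe signal and may understate the collagen actually present.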